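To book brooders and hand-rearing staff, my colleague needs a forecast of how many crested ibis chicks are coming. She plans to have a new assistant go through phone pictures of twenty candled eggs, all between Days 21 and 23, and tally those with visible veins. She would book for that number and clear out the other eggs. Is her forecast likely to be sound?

Counting veins is most people's first move, but ibis vessels regress after about Day 20, so she risks booking too little and discarding live chicks. The strong cue she is missing is the air-cell margin at the blunt end. It normally turns sharp over Days 7–12, so by now sharpness indicates life and blur favors a failed egg. She should have margin, vessels and pointed-end shadow scored together, crediting an evenly dark, distinct shadow. She should then book for the likely survivors and hold places for doubtful eggs until they have been candled again.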